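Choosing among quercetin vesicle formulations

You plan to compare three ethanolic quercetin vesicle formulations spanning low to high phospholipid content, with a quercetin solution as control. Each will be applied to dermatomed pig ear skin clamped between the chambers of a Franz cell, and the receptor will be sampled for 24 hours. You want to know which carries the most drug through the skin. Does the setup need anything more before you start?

No extra comparison is needed. Rankings can mislead when vesicle release is measured through a synthetic membrane. Nylon, for example, slows a lipid-rich quercetin formulation about threefold compared with PTFE, even though the two pass dissolved drug at almost the same rate.

Your cells contain skin, and permeation through skin is the quantity you want. Neither release membrane lies in the drug's path. If the skin favours one formulation, that is part of the answer. Follow the ordinary procedure.

1. Prepare skin of consistent thickness and check its integrity by your usual method, such as electrical resistance. Discard damaged pieces.
2. Distribute pieces from each animal across all formulations and the control, so that differences between animals are not mistaken for differences between treatments.
3. Choose a receptor medium that keeps quercetin dissolved and stable, maintains sink conditions and does not damage the skin.
4. Mount the skin with the stratum corneum facing the donor. Remove bubbles, start stirring and bring the surface to 32 °C.
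5. Apply the same quercetin dose per unit area to replicate cells, with the same occlusion throughout. Include undosed skin to check for assay interference.
6. Sample at fixed times, replacing each withdrawal with warm medium. Protect samples from light and assay them by a validated method.
7. Correct for drug removed during sampling and plot cumulative amount per unit area against time. Where there is a steady linear region, take flux from its slope and lag from its intercept on the time axis.
8. Recover drug from the surface and the tissue at the end to check the mass balance.

Compare the amounts permeated at 24 hours, allowing for variation between animals, and advance the formulation that delivers the most through the skin.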